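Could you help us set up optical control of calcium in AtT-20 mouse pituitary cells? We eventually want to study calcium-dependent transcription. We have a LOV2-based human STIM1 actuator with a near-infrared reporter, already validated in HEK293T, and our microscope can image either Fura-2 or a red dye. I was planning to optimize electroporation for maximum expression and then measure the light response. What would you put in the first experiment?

I would aim for a broad spread of expression and compare two constructs: your actuator alone, and the actuator with human Orai1 on one transcript. Do not substitute fly Orai, which needs the fly actuator.

Maximizing expression can backfire when the actuator depends on native channels, because responses may shrink as its level climbs. Supplying the matching channel largely removes that dependence. The evidence is from a single β-cell line, and the actuator alone works well in hippocampal neurons, so your cells may need no help.

1. Use the red dye, because Fura-2 excitation can trigger LOV2.
2. Record F0 before stimulation, then calculate (F − F0)/F0 at roughly 100 seconds.
3. For each construct, plot all positive cells against reporter level, including the faintest and the unresponsive. Test for correlation in either direction.
4. Check resting signal against reporter level, and score nuclear NFAT after fixation in darkness, since leak would confound transcription.

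If the actuator-only curve falls, lower the dose or adopt the pair once it rescues bright cells. If responses are strong throughout, keep your present construct.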